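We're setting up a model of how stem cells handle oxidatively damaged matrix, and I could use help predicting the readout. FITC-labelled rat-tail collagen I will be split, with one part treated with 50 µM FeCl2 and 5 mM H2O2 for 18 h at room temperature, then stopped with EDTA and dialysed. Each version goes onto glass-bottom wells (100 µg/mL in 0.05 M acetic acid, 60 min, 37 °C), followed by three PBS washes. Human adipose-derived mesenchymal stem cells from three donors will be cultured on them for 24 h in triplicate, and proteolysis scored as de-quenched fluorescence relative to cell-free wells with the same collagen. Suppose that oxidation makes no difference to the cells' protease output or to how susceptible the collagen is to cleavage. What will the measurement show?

In heavily labelled FITC-collagen, neighbouring fluorescein groups quench one another. Cleavage lets them separate, so fluorescence rises. A well's signal therefore depends on how much labelled collagen it holds and on what fraction has been cut. The matching cell-free well holds the same amount in the uncut state, so dividing by it gives a fold increase that reflects the fraction cleaved.

Oxidation can fragment or cross-link collagen, and I did wonder whether the treated material might coat the glass less well and look like reduced proteolysis. That would be a problem if you compared raw intensities, or used native collagen as the reference for both. Here, each preparation has its own reference. Suppose, for illustration, that native collagen reads 100 units without cells and 200 with them. If only half as much oxidised collagen sticks, it reads 50 and 100, and both ratios are 2.

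For coating to change the answer, the oxidised layer would have to be so sparse that its signal approached background, or the cells would have to digest a quite different fraction of it. A 100 µg/mL solution generally supplies far more collagen than the glass can adsorb, so a nearly bare surface is unlikely. With a thin coat and the same protease output and susceptibility, the fraction cut should also be similar.

You should therefore see fluorescence rise above the cell-free level by about the same factor on native and oxidised collagen. After ordinary background subtraction, the oxidised-to-native ratio of those scores should be close to 1, even if the oxidised wells are dimmer overall. Donors may differ in how much they degrade, so average the triplicates and compare the two collagens within each of the three donors. There should be no consistent effect of oxidation.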